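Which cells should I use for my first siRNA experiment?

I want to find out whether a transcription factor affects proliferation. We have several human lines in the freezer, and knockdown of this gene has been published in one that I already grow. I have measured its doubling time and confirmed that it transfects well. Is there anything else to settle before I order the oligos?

Best answer: Settle whether that line expresses the gene. A published knockdown can involve a transcript that is barely there, and silencing it will probably give nothing or an off-target effect. Relative qPCR hides this by setting even the faintest control to one.

Download untreated or vehicle samples of each candidate line from several RNA-seq studies on unrelated topics, since those were not selected for a result about your gene. Calculate parts per million as 1,000,000 × the gene's value / the protein-coding total. Do the same for TBP, a modestly expressed housekeeping gene. If TBP is well detected and your gene stays below about one part per million, trust that agreement over the paper and choose another line.

Then test your own stocks by intron-spanning qPCR, with positive, no-reverse-transcriptase and no-template controls. A raw Ct in the mid-thirties, or five or more cycles behind TBP, is a warning. Confirm protein with a validated antibody.

These cutoffs are approximate, and convincing expression in your cells overrides public data. Order the oligos once you have it.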